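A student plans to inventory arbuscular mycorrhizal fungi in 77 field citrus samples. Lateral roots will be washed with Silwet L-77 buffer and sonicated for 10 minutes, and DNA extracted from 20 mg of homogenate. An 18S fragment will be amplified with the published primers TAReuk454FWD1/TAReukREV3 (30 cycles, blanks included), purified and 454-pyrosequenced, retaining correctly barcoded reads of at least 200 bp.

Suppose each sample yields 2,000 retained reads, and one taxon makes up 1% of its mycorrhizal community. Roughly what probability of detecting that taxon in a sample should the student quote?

The obvious calculation treats the 2,000 reads as draws from the mycorrhizal community. A taxon at 1% would contribute about 20 reads, and its detection probability would be 1 − 0.99^2000, effectively 100%.

That requires nearly all the reads to be mycorrhizal. However, TAReuk454FWD1/TAReukREV3 are general eukaryotic primers, and the template is homogenised root. They amplify citrus 18S, which will greatly outnumber the fungal copies. Washing and sonication remove surface material but leave the host DNA, and filtering by barcode and length retains plant reads.

If a fraction f of the reads is mycorrhizal, the expected count for the taxon is 20f, and the probability of at least one read is about 1 − exp(−20f). That gives roughly 2% if mycorrhizal fungi supply 0.1% of reads, 18% if they supply 1%, and 63% if they supply 5%. Reaching 95% would require about 15% of the reads, which is unlikely with these primers on roots.

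The near-certain figure therefore fails, and the taxon will probably be missed in most samples. The student could quote roughly 20% as an illustration, explicitly assuming 1% mycorrhizal reads, but a firm figure needs that fraction measured in a pilot. For the inventory, the student should switch to primers that enrich for these fungi, such as AMV4.5NF/AMDGR, since about 300 mycorrhizal reads per sample would give 95% detection.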